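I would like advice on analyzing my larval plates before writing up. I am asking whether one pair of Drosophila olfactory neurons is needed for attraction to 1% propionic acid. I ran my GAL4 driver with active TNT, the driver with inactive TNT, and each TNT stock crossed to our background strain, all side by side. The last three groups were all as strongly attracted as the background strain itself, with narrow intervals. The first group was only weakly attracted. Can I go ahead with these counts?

Go ahead and compare the genotypes at the concentration you already used. For each plate, calculate (O − S)/(O + S), where O and S are the counts in the odor and solvent zones. Treating plates as replicates, fit a two-way ANOVA with driver presence, TNT form and their interaction. Use post-hoc tests to compare the silenced group with the inactive driver cross and with active TNT alone. Report the active-minus-inactive difference with the driver, less that difference without it, along with a confidence interval.

The dose becomes a concern when the active TNT stock weakens attraction on its own, which can happen even in backcrossed animals. Part of the apparent silencing effect then belongs to the stock, and you need a concentration at which it behaves normally. Your active stock crossed to the background is already fully attracted, so you have no reason to change the dose or repeat the plates.

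If both comparisons hold, write that output from the targeted neurons is required for normal attraction to 1% propionic acid.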